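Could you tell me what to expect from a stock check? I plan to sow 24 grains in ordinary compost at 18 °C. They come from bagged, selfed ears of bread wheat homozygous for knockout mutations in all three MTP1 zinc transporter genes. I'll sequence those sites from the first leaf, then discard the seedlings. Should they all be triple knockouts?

Stray pollen is the usual worry, but bagging takes care of that.

You are also putting a sensitive mutant into a medium that supplies what it is sensitive to, and that can amount to treatment without anyone adding a thing. In compost, zinc can make these plants male- and female-sterile, which is why seed production calls for washed roots, sand and perlite, and about 0.005 µM zinc.

That matters only if the answer depends on how the plant fares. Your seedlings may well take up surplus zinc, but their alleles were fixed at fertilisation, and they will never need to flower. Sow in compost, extract leaf DNA as usual, and expect every seedling to be homozygous mutant at all three sites.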